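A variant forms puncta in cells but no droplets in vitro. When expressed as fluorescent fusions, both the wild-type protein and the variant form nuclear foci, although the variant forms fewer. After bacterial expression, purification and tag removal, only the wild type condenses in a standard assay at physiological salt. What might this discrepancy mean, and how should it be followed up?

Most likely the variant has a higher saturation concentration, and RNA, binding partners or crowding partly compensate in the nucleus. Fewer foci and no droplets would then reflect the same defect. Titrate both proteins from about 1 to 300 µM, as solubility allows, concentrating them before tag removal. Do this at 50, 150 and 300 mM salt, then repeat near the boundary with RNA or 5% PEG. The variant may also just be slower, since weakly interacting proteins can stay clear for hours after cleavage and still condense. Compare both in sealed samples at about 12 hours, and again at 24 to check that the boundary has stopped moving. Measuring protein in the supernatant after spinning will then put a number on the shift.

Alternatively, the variant may simply join existing structures, including those made by endogenous wild-type protein. Co-stain for speckles, paraspeckles and nucleoli, and express it in a knockout or depleted background. Loss of foci there would point to recruitment.

The fluorescent tag or overexpression could also be helping. Use a monomeric tag such as mEGFP, compare cells at matched nuclear intensity near endogenous levels, and test the purified fusions. Check too that the variant prep is fully cleaved, behaves well on gel filtration and matches the wild type's A260/A280, since contaminating RNA can shift condensation.

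I'd start with the titration and a plot of foci against nuclear intensity, which your existing images may provide. A higher threshold in both supports weakened self-association. If the variant never condenses, try nuclear extract or protein from insect cells to test for missing partners or modifications.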